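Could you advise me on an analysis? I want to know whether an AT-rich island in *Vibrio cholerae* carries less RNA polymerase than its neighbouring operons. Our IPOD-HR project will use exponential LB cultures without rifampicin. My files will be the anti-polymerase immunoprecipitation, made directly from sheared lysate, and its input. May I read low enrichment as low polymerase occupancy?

Yes. Low signal becomes misleading in the interphase library, where some quiet, AT-rich, H-NS-associated regions are depleted in at least one strain of this species. Anyone seeking silenced DNA in that track should call negative domains alongside positive ones. Your DNA is captured by antibody straight from lysate and never undergoes interphase selection.

Normalise for library size, confirm that input covers the island, and calculate log2(ChIP/input) for the island and its neighbours in each replicate. If the island is consistently lower, report that it carries less polymerase.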